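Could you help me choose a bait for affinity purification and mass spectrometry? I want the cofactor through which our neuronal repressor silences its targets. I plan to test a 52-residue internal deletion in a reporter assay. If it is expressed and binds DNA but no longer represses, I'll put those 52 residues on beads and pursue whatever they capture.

Confirm where repression resides before making the beads. A large deletion can eliminate an activity belonging to an intact adjacent segment, so your bait could capture real binders that have nothing to do with silencing. Such a loss is known for one adenoviral E1A activity in one cell line's reporter assays, and your repressor warrants the same checks.

Begin with deletions of 10 to 25 residues covering all 52 and both flanks without gaps. Include intact repressor and vector alone. In parallel, shorten the protein from each end, tag the pieces, and ask whether any lacking your region still represses with the original specificity. If none does, that is inconclusive, so look to the internal deletions for support.

Where a short deletion stops repression, especially between domains, substitute unrelated sequence of matching length and measure repression and DNA binding separately. If repression returns, that stretch is probably a spacer and a poor bait.

Use a fragment that represses specifically by itself as your bait, even if it contains none of the original 52 residues.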